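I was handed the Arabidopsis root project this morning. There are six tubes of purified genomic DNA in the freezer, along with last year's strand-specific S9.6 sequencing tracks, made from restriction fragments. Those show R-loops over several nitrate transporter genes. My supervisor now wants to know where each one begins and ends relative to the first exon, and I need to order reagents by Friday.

The old edges mostly mark restriction sites, so I need something that cuts at the junction and leaves a hybrid to capture. S1 comes to mind because it cuts opposite nicks, but it can displace boundaries and give less faithful strand-specific maps. I'll order mung bean nuclease, which removes the displaced strand and cuts junctions while largely preserving hybrids. I'll use 5 U in 100 µl overnight at 37 °C, extract with phenol-chloroform, sonicate to about 250 bp, immunoprecipitate, and sequence a single-stranded DNA library. Pileups of read starts will give me the edges.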